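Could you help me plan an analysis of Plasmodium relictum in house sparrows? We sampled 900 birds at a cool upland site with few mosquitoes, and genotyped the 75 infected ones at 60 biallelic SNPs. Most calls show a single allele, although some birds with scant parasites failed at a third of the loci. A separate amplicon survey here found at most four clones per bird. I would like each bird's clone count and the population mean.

Use THE REAL McCOIL's categorical method, and take most care over its upper bound, maxCOI. A roomy bound looks harmless, because homozygous calls should exclude large counts. Yet when mixed infections are rare, single-clone samples can receive estimates near a generous cap, especially if they have many missing or minor-allele calls. A few such birds would inflate your mean.

1. Set maxCOI to 4, following the amplicon survey, and start with M0 = 2.
2. Check that each locus has at least 20 successful calls, the default requirement. Your sample size is the 75 genotyped birds.
3. List each bird's missing, heterozygous and homozygous minor-allele fractions. Distrust high estimates with few heterozygous calls.
4. Repeat with caps of 8 and 20 and different starting values, comparing results bird by bird. A jump in a homozygous bird is an artifact. Raise the cap if birds reaching four have enough heterozygosity to support more clones.

This behaviour is known from simulations of human malaria, and its cause is unsettled, so those reruns are your check for sparrows.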